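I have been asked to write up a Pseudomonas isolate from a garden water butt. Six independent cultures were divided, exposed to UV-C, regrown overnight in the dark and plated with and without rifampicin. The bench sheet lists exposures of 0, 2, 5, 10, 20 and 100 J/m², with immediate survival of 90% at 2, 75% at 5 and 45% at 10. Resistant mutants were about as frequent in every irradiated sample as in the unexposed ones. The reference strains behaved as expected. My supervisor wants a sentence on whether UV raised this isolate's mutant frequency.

Before I write down a negative, I should ask whether the assay gave mutants a chance to appear. A flat result can mislead when it comes only from a heavy exposure, such as 100 J/m². A sensitive strain may lose nearly all its cells, new mutants included, and overnight growth then hides the loss. That kind of result needs repeating at gentler doses.

Here the sheet already runs down to 2 J/m², and most cells survived the two smallest exposures. Excessive killing cannot explain why those samples were flat. Survival also fell as the dose rose, so the light was reaching the cells. I have no reason to ask for more bench work.

I will do the ordinary analysis. For each sample I divide resistant cells by viable cells, then divide each dose's median frequency by the unexposed median. The ratios go in a table with survival and rank-based comparisons corrected for multiple testing.

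My sentence will read: "UV-induced mutagenesis was not detected between 2 and 100 J/m² under these conditions."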